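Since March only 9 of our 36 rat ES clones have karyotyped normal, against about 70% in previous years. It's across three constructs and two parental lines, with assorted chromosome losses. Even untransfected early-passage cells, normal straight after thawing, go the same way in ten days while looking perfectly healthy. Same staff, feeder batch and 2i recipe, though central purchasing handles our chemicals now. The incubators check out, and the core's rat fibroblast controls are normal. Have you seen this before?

This pattern points to something in the medium disrupting mitosis, and my bet is that central purchasing changed your CHIR99021 supplier, with PD0325901 less likely. Despite comparable stated purity, CHIR from another source can double aneuploidy or worse within about three passages in healthy-looking rat ES cells. Impurities may add to GSK3 inhibition and disturb chromosome segregation, though that is unproven. The untransfected cells exclude targeting, and the normal fibroblasts, which presumably never see 2i, argue against a spreading artefact.

- Compare orders from before and after March for supplier, lot and salt form, and recheck the stock calculations, since a dosing error is the next likeliest cause.
- Split one normal thaw between current inhibitors, trusted ones (old stock or borrowed), and each swapped singly. Count 40 to 50 coded spreads after ten days. DAPI staining for micronuclei and lagging chromosomes at two or three days may give an earlier answer.
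- Include complete medium from a lab with stable rat ES cells. If only that works, use it while you test your N2, B27, basal medium and DMSO.

Pause targeting and reorder from the original supplier now, keeping the suspect powders for LC-MS analysis. Restart from cells frozen before March and before any supplier change, and recheck the nine normal clones after expansion in good medium before injecting them. Once a lot passes the ten-day test, reserve plenty and have purchasing mark it as not to be substituted. Test any future CHIR source the same way before it touches your working stock.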